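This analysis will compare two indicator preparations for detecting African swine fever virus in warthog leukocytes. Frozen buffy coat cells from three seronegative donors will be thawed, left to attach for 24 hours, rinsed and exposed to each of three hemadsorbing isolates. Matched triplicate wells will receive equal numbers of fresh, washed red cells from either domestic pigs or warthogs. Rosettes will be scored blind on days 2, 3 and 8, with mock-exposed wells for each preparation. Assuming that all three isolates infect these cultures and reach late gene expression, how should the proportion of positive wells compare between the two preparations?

A warthog monocyte that survives thawing, attaches and reaches late viral gene expression displays the viral adhesion protein CD2v on its surface. A red cell settling beside it encounters that protein, so binding depends mainly on the isolate and the red cell's ligand, with little contribution from the monocyte's species.

The first concern is that pig red cells might fail to bind infected warthog cells. However, pig red cells are the standard indicator on which hemadsorption is defined, and the same viral protein is being presented here. Warthog red cells are the less established partner, but they come from a closely related natural host and probably carry a compatible ligand. Binding is also highly multivalent, and only a few convincing rosettes make a well positive. Affinity would have to fall drastically to change that score, whereas a modest difference would merely alter rosette size.

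Conversely, an uninfected macrophage might recognise foreign red cells and hold them. Fresh, washed cells carry little antibody or complement, and the donors' plasma has largely been removed by thawing and rinsing. Scattered adherence is more likely than dense rosettes, and each preparation's mock wells would show it.

The proportion of positive wells should be similar and high with both preparations for all three isolates, with mock wells negative. Some wells may turn positive only on day 3, and by day 8 infected cells may have lysed or detached. Both timing effects should apply about equally to the two preparations.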